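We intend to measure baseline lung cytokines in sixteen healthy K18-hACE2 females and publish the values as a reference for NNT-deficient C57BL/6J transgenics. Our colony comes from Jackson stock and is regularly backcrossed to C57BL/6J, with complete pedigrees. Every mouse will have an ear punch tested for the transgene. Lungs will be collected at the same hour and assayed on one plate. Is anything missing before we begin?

Plate-to-plate variation would be most people's first thought, but you are using only one.

I would look instead at the step from pedigree to genotype. Each backcross gives a heterozygous parent's foreign allele an even chance of passing on, so records tell you only how likely it is to have gone.

Your line began with SJL/J ancestry, the probable source of the intact Nnt found in some K18-hACE2 mice. Your deficient reference could therefore include animals that make NNT. Whether that shifts healthy cytokine levels is unknown, but the description would be false.

Neither Jackson provenance nor your backcrossing guarantees the deletion. Use the ear DNA you are already collecting to run a PCR distinguishing both Nnt alleles in all sixteen. Call only deletion homozygotes deficient, and report carriers separately. List genotype apart from breeding history, since even two deleted copies do not prove a pure C57BL/6J background.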